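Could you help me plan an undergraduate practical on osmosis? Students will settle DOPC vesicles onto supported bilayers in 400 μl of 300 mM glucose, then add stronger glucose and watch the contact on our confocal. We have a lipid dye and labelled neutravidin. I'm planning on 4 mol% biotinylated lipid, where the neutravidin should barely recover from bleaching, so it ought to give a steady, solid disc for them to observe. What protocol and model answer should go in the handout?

Tell them to expect dark holes in that disc. The shock opens blisters between the membranes, and neutravidin is driven out of them even when bleaching suggests that it is stuck. At your density, look for small, closely spaced holes towards the edge.

1. Give each group two chambers, and leave one unshocked as a bleaching reference. Image both with identical settings.
2. Start recording lipid and neutravidin. Replace 200 μl of the test bath with 500 mM glucose, which gives a 100 mM shock.
3. Find the blisters in the lipid images and see whether they lack neutravidin. If none form, try a fresh chamber with 600 mM glucose for a 150 mM shock, or use less biotin.
4. Subtract background, sum the neutravidin intensity over the adhered area, and divide by the fraction of signal remaining in the reference.

Give most of the marks for step 4, as it separates movement from loss. Have students use the earliest blister frames, since these patches later lose adhesion and signal.

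The model answer should read: "If the blisters are dark and the corrected total is unchanged, the linkers have moved into the remaining contact."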